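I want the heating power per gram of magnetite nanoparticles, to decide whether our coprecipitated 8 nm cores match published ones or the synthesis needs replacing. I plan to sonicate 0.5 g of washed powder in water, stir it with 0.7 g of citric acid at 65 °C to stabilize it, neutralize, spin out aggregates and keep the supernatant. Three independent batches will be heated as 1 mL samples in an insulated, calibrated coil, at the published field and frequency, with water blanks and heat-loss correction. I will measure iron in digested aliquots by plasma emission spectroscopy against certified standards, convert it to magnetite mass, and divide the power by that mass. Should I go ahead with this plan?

Your result is a ratio, so it can go wrong through either the watts or the grams. The watts look well protected. Water blanks account for warming by the coil, the loss correction handles escaping heat, and matching the field and frequency removes the largest obstacle to comparison with published values.

Partial oxidation to maghemite hardly affects the mass conversion, since magnetite is about 72 percent iron and maghemite about 70 percent. Any heating lost through oxidation would be a real property of your product. Spinning out aggregates does not corrupt the mass either, because you measure iron in what remains.

That does assume all the remaining iron is in particles. Your 0.5 g of magnetite contains about 6.5 mmol of iron, and 0.7 g of citric acid is about 3.6 mmol. Cores of 8 nm offer roughly 70 square meters of surface in that sample, which needs only about 0.25 mmol of citrate at two molecules per square nanometer. You therefore have more than a tenfold excess of a warm, acidic chelator that dissolves iron oxides. At one iron per citrate, it could bind about half your iron, although the amount actually dissolved depends on time and pH.

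Citrate keeps that iron soluble after neutralization, so it stays in your supernatant, and its share grows as particles are spun out. It produces essentially no heat, but plasma emission counts it fully. If it made up a third of the measured iron, good cores would look a third weaker. All three batches could agree, and you might replace a sound synthesis.

Go ahead only after adding a cleanup step. I am confident that dissolution is a real risk, though I cannot predict its size. After neutralizing, wash the particles by ultrafiltration with dilute neutral citrate, and confirm that a filtrate of the final suspension holds a negligible share of the total iron. Then measure both heating and iron on that same washed suspension.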